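A treatment that is strong enough, or lasts long enough, can kill the cells it was meant to influence. Removing an inhibitory receptor subunit from adult mouse hypothalamic neurons excites them, but can eventually destroy them, probably through overactivity. Flattened daily feeding rhythms then cannot distinguish changed signalling from dead tissue. Any lost function carries this ambiguity.

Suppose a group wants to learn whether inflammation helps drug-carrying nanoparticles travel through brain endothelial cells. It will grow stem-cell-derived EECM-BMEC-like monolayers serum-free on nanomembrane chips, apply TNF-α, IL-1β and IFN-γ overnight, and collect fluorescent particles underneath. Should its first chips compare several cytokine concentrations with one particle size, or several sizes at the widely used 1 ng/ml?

The second design commits everything to an exposure borrowed from other cells, and so risks mistaking destruction for regulation. The endothelium is as essential here as the neurons are to the feeding rhythm. Particles slipping through vacant patches would be recorded as enhanced transport, flattering the carrier.

Compare concentrations first. For reasons still unclear, these monolayers shed cells at only 50 to 100 pg/ml per cytokine, and most barriers fail at 25 pg/ml. About 10 pg/ml activates them. Test those doses alongside 0 and 1 pg/ml, and establish live coverage across the entire membrane before counting particles. Measure lucifer yellow leakage too, since an apparently complete layer can leak, then compare sizes near 10 pg/ml.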